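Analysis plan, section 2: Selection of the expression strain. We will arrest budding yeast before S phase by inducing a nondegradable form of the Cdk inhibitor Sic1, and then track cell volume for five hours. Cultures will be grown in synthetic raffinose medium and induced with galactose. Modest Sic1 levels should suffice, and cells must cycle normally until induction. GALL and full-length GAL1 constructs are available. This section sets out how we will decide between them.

Selection will rest on leak in raffinose, with GAL1 as the default. GALL is roughly 50-fold weaker when induced but leakier in raffinose, probably because truncation splits the Gal4 site pair required for complete Gal80 repression. Each promoter will drive a verified single-copy, degron-free fluorescent reporter. After subtracting medium-matched autofluorescence, we will divide steady-state raffinose signal by fully induced GAL1 signal and prefer the lower ratio. Glucose readings and destabilized reporters will not count, since both hide leak. We will also check the final strain for premature arrest.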